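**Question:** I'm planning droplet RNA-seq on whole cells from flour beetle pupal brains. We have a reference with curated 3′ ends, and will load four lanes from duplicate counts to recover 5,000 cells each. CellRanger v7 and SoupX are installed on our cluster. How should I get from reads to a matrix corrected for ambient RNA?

**Best answer:** Poor annotation is the usual fear outside flies, but your curated ends cover that.

You still have to choose which objects will be used to calibrate the correction. Include some containing nothing except background, and the calibration can run high, taking real signal away from the rest.

In fly pupal material, CellRanger v7 can call a large surplus of low-UMI barcodes that inflates SoupX's estimate severalfold, probably because many are empty droplets. The evidence is narrow, so in beetles this is only a suspicion, but it could cost you real expression.

Start with automatic calling and look for both a count well over 5,000 and a separate low peak in log UMIs. Where both appear, use `--force-cells=6000`, raising it if none of that peak survives. Pick a threshold at each library's trough and cluster provisionally. Keep low-count groups with distinctive markers, since they may be small beetle cells, and discard the other barcodes below the threshold. Recluster and run SoupX with the full raw matrix. If surplus calls were inflating the estimate, it should now be lower than with the default calls.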